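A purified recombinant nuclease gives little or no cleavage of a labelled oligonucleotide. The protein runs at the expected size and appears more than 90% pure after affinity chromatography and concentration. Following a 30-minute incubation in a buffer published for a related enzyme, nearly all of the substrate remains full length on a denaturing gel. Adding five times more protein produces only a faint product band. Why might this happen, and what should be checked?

The likeliest explanation is that the borrowed conditions don't suit this enzyme, particularly the metal ion. An unsuitable substrate or mostly inactive protein comes next. The faint band could be real activity, but a trace of host nuclease would look the same.

- Start with the buffer. Compare magnesium at 1, 5 and 10 mM with manganese at 1 mM, adding calcium or zinc if the family uses them. Then vary the pH from 6 to 9 and salt from 25 to 150 mM, since many nucleases are salt sensitive.

- The substrate may lack a feature the enzyme needs. Compare single-stranded and duplex forms, then RNA, overhangs, flaps or a recognition site as the family suggests. Confirm annealing on a native gel, and try moving the label, which can block an exonuclease. Check whether relatives need a guide RNA, ATP or a partner.

- The protein stock may carry inhibitors such as EDTA, salt, phosphate or imidazole, so adding more enzyme also adds more inhibitor. Desalt an aliquot and keep it below a tenth of the reaction volume.

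- The protein may be pure but aggregated or misfolded. Compare samples from before and after concentration, and look for a void peak on gel filtration. If necessary, express at 18°C, keep it more dilute in 10% glycerol, and remove or move the tag. Include DTT unless it needs disulfides.

For the quickest first experiment, cross magnesium and manganese with your two or three likeliest substrates in low salt, using 20 nM oligo and 200 nM desalted enzyme. Sample at 10, 30 and 120 minutes at the source organism's growth temperature. Include a no-enzyme lane and a commercial nuclease with and without your storage buffer, which will reveal inhibition.

Before trusting any improvement, purify an active-site mutant identically and confirm that cleavage disappears. If it cuts equally well, you are following a contaminant and need a heparin or ion exchange step. If nothing activates the wild type, revisit the construct boundaries or change expression host.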